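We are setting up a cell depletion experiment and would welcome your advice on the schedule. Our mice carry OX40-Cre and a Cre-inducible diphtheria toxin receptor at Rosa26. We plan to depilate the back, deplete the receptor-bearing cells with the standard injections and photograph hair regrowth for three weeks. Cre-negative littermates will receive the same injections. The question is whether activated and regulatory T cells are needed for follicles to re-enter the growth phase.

Move the blood system of these mice into Cre-negative hosts before you deplete anything. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so in intact animals the injections could kill the very follicle cells whose growth you are scoring. Your littermates would regrow normally, and you would credit the difference to T cells.

1. Produce donors with one Cre copy inherited from the mother, as the male germline recombines often. Put a fluorescent reporter on the other Rosa26 allele.
2. Section healthy back skin and examine that reporter. Do not rely on OX40 antibody, which can be negative in recombined skin.
3. Measure excision of the receptor's stop cassette in sorted keratinocytes and T cells. Alleles vary, and the evidence comes only from reporter imaging and one floxed gene. Intact mice may serve if keratinocytes are spared.
4. Give irradiated, congenically marked, Cre-negative hosts Cre-positive marrow with or without the receptor allele. Wait eight to twelve weeks, confirm chimerism, then depilate and inject both groups. Irradiation can affect hair, so compare only equally irradiated animals.
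5. Use Rag-deficient hosts if surviving host T cells could replace the depleted ones. To exclude other marrow-derived cells, transfer purified T cells instead, giving plenty to limit lymphopenia-driven activation.
6. Put wild-type marrow into receptor-bearing Cre-positive hosts and control hosts to test for direct epidermal damage. Start with a small pilot and watch their skin closely.

A delay caused by losing T cells should follow the donor. A delay that follows the host implicates the skin itself, as does one that persists in intact mice on a Rag-deficient background.

Expect ear biopsies to show an excised cassette alongside the intact one, since they contain epidermis. Keep those donors unless sorted B cells or Cre-negative littermates show that the excision was inherited.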